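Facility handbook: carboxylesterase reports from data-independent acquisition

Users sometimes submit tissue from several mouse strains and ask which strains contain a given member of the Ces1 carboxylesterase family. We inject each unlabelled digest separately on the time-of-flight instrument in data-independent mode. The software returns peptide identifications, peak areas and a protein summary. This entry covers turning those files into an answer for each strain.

1. Request a known negative, such as knockout tissue. Samples without the gene can yield several "unique" peptides even at a 1% false discovery rate. Two peptides may therefore overcall presence, and waiting for zero may never establish absence. Background differs between labs, so measure ours.

2. Discard peptides shared between family members and map the remainder onto the mature target. Shared peptides cannot say which enzyme supplied them.

3. Mark every residue covered by the retained peptides in any sample. Calculate each sample's coverage as 100 × marked residues detected / all marked residues. This excludes shared and never-detected sequence, which the software's figure usually does not.

4. Compare peak areas across samples for a fixed set of non-overlapping exclusive peptides spanning the marked region. Intensities should serve as counts do: real protein is strong along its length, while background is sporadic and much weaker.

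5. Graph coverage against mean peak area and set boundaries between the two groups. This is the deciding step, and borrowed thresholds will not do. Report only abundance if there is no gap, no clear positive or too little exclusive sequence.

6. Record strong, nearly complete signal as present and patchy traces as absent, however many peptides passed. Leave other patterns unresolved, because intense partial signal may come from a truncation, fusion or divergent allele.

7. Process an abundant relative expected in all strains identically. A parallel drop points to loading or run problems.

8. Check representative calls by genomic sequencing, full-length transcripts or a specific antibody. The procedure rests on very few proteins and has unknown error rates. Tell users that "absent" means no convincing intact protein, which includes very low expression.

9. Never apply the coverage test to tandem mass tag batches that may mix positives and negatives. Interference can give negative channels most of the target's peptides. Compare intensities with known negatives in that batch, then confirm independently.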